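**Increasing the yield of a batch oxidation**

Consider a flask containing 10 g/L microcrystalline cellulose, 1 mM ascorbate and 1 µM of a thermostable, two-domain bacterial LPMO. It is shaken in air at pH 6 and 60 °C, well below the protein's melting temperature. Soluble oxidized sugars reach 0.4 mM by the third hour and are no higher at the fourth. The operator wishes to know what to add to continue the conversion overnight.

The first candidate is another 1 µM of copper-loaded enzyme, with nothing else. Resistance to unfolding does not protect an LPMO from oxidizing itself, and useful reducing power can outlast the catalyst even in a hot, aerated flask. The intuitive remedy of renewing the ascorbate too may depress the yield, probably through excess peroxide.

Stoichiometry provides a clue. One cleavage consumes approximately one ascorbate, so the soluble product explains only 40% of the supply. Oxidized sites on the solid and side reactions use an unknown further amount, which makes a direct test necessary.

Divide the slurry five ways. Leave one part alone, and supplement the others at the initial doses with enzyme, ascorbate, both, or cellulose and ascorbate. After 20 hours, filter, digest with endoglucanase and determine oxidized dimers and trimers chromatographically, allowing for dilution. If enzyme alone revives production and the enzyme-free supplements fail, the catalyst was limiting. Renew ascorbate only when the combination surpasses enzyme alone.

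Because this behavior is documented for few LPMOs, repeat the test for each enzyme and each successive feeding.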